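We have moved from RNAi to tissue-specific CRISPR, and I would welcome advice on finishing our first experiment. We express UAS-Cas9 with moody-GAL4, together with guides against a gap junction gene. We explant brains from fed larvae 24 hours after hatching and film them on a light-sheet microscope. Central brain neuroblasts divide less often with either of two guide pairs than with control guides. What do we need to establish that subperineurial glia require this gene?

Cas9 can edit any cell in which the driver has been active, so your movies show the combined effect of losing the gene across those cells. In day-old larval brains, expect moody-GAL4 in most subperineurial glia and close to half of neuropil glia. Either group or both could explain the reduced division, and swapping guides cannot separate them. That pattern is thinly documented, so begin by establishing it in your stock.

1. Cross moody-GAL4 to UAS-histone-RFP. Use the food and temperature of your filmed animals, fix at 24 hours, and stain for Repo. Nuclei are much easier to count than overlapping glial membranes.
2. Image entire hemispheres, keeping any nerve cord counts apart.
3. Hide the reporter and identify each glial nucleus by location and form. Subperineurial nuclei lie at the surface, cortex nuclei among neuroblasts and neuronal cell bodies, and neuropil glial nuclei along the neuropil edge. Expect around 100 glia, about a third of them neuropil glia.
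4. Restore the reporter channel. For each subtype, coverage equals its labeled nuclei divided by all its nuclei. Specificity equals labeled subperineurial nuclei divided by all labeled nuclei.
5. Repeat the count with a lineage reporter such as G-TRACE. Edits are permanent, so cells that expressed GAL4 only in the embryo are also candidates.
6. Describe the requirement as lying in cells targeted by moody-GAL4, and list every population with substantial labeling.
7. To go further, repeat the editing with separately verified subperineurial and neuropil drivers. Alternatively, block GAL4 in neuropil glia with GAL80, confirming that it acts before Cas9 would first be made.

If division remains reduced when neuropil glia are spared, you have support for a subperineurial requirement. Until then, keep both populations in the conclusion, since labeling alone does not show which one causes the defect.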